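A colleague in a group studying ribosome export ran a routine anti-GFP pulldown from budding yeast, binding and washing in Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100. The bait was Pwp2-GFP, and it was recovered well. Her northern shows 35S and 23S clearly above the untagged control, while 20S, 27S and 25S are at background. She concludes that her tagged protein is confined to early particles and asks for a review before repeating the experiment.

Her reading is sound, and she should keep her buffer.

Missing pre-rRNAs deserve suspicion when the bait is the exportin Crm1. In this kind of buffer, Crm1 can come down without any pre-ribosomes, even its known cargoes. That situation calls for phosphate and NaCl with EDTA, fluoride, vanadate and 0.2% NP-40.

Here the bait is Pwp2, an ordinary 90S assembly factor for which the standard buffer works well. It should carry 35S and 23S, and it should lack the RNAs of later particles. She has recovered exactly the partners that serve as its positive controls.

The repeat can go ahead as usual:

1. Grow tagged and untagged cells in parallel, and chill the growing cultures for five minutes with 0.1 mg/ml cycloheximide.
2. Break the cells in the cold in her usual magnesium-containing lysis buffer, with protease and RNase inhibitors.
3. Clear the extracts, measure their A260 and save a sample of each as input.
4. Dilute equal amounts, such as 15 A260 units, into her Tris, potassium acetate, magnesium and DTT buffer, with Triton X-100 at 0.2% final.
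5. Rotate each with 25 µl of anti-GFP beads for two hours at 4°C.
6. Wash four times in the same buffer.
7. Use one fifth of the beads to confirm bait recovery by western, and extract RNA from the rest.
8. Run the inputs beside the bound RNA, probe for all five species and judge each against the untagged strain.

The input lanes should show 20S, 27S and 25S, confirming that the probes work and that these RNAs were available to bind. If the beads again enrich only 35S and 23S, she can report association with early particles. Should she move on to sucrose gradients or structural work, she should keep magnesium present there too, because those uses depend on intact particles.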